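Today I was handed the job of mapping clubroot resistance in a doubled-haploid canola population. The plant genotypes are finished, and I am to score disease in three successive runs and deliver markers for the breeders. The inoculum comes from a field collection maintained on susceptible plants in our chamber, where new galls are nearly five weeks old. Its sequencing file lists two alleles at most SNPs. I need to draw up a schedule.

Two alleles at most SNPs tells me this inoculum is a mixture. If it contains different races, one can mask a gene effective against another, and shifting proportions could change my map between runs. I need a uniform isolate first.

My instinct is to use single spores, but most would never make a gall. All the spores from one host cell should establish far more often. I would have expected thousands of spores to carry the mixture along, yet such isolates are usually nearly pure, probably because one genotype dominates the cell.

Once sections show mature spores, I will digest fresh tissue with cellulase and pectolyase, pick unbroken single cells and wash away every visible free spore. Each cell's contents go onto a separate pot of susceptible seedlings for five weeks.

Only one laboratory's evidence supports this, so I will sequence each isolate alongside the source at 40× with matching filters that keep mixed calls. I will require mixed SNPs divided by called SNPs to be about 1% or less. Then I will test several on the mapping parents and choose one that distinguishes them, remembering that it cannot represent the whole field.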